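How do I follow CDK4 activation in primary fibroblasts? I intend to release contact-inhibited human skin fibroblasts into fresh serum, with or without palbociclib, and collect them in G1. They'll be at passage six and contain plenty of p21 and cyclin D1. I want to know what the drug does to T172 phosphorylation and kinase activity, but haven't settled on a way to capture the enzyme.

Best answer: Your enzyme lives in more than one assembly, and you are adding something that might change its distribution among them. In that situation, capture through a common subunit blends the assemblies, while capture through an optional partner overlooks whatever has lost that partner. Untreated cells won't tell you how far the two will diverge.

Cyclin D1 is your common subunit and p21 the optional partner. I'd suspect that the first could hide a response, and the second could exaggerate how much of the kinase had lost activation.

My reason is a colon carcinoma line, in which palbociclib lowers cellular pRb phosphorylation but leaves T172 phosphorylation and activity standing in cyclin D1 pull-downs. They fall in p21 pull-downs, probably because the active complexes are left without p21.

Fibroblasts may differ, so test both. Choose a G1 harvest by DNA labeling, and set the dose by phospho-pRb over total pRb in whole lysate. From each lysate, precipitate cyclin D1 and p21 separately, measuring activity, CDK4 recovery and the phosphorylated fraction on two-dimensional gels. If they disagree, deplete p21 and precipitate cyclin D1 from the supernatant, where the active kinase should remain if that explanation holds.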